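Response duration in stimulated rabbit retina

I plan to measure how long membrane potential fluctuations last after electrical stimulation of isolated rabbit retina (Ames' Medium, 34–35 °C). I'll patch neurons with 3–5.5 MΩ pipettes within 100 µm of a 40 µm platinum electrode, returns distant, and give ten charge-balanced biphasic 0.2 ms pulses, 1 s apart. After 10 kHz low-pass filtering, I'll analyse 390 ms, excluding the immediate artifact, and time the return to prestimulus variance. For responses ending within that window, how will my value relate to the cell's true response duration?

The measured duration would be misleading if the recording system or the stimulus added a tail comparable in length to the response. A 10 kHz low-pass filter settles in roughly 0.1 ms, and a 3–5.5 MΩ pipette with ordinary capacitance compensation also responds in well under a millisecond. Both are negligible against synaptically driven fluctuations lasting tens to hundreds of milliseconds.

The stimulus artifact deserves a thought with the electrode so close. However, brief charge-balanced pulses leave little residual polarisation, and the artifact is normally over within a few milliseconds. Excluding that stretch hides the onset but does not move the endpoint, provided you time from the pulse. A response that ends within 390 ms also leaves at least 600 ms before the next pulse, so it will not spill into a baseline taken just beforehand.

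Your value should therefore closely match the cell's true response duration, to within the time resolution of your variance calculation and the point at which the fluctuations fade into baseline noise.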